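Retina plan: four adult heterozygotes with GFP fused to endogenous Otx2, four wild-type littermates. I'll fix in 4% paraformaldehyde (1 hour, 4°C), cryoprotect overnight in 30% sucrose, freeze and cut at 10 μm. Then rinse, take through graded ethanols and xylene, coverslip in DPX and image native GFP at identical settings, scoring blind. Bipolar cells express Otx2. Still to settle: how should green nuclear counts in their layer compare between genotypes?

Only the heterozygotes make the fusion, so their bipolar nuclei should contain GFP and the wild types' should not. Whether that becomes a difference in counts depends on how much fluorescence reaches the microscope.

Could unamplified GFP be too faint to show every expressing cell? One allele of a transcription factor gives a modest signal, but it is concentrated in the nucleus, and an hour of cold fixation followed by sucrose and freezing usually preserves it. In an aqueous mount, missing the dimmest cells would still leave a clear difference between genotypes.

The mounting steps are the real problem. GFP needs its folded, hydrated structure to fluoresce. Graded ethanols and xylene strip out the water and largely quench it, and DPX keeps the section dehydrated. With a modest signal to start with, little or nothing is likely to remain above retinal autofluorescence. All four heterozygotes would be affected, and identical settings and blind scoring cannot recover the lost signal.

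Change the protocol: rinse in PBS, counterstain with DAPI and coverslip in an aqueous antifade medium. Add anti-GFP staining if the dimmest cells matter. That should give many green nuclei in the outer part of the inner nuclear layer in heterozygotes and none in wild types.

As written, expect counts near zero in both genotypes, even though the bipolar cells express Otx2.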